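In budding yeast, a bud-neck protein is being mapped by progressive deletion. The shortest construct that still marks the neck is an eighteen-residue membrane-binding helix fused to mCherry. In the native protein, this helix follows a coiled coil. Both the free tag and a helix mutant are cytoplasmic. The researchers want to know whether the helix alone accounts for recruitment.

The helix lost its coiled coil and gained mCherry in the same construct. Two linked helices can hold on where one cannot, since either can rebind while its partner stays attached. Neck signal could therefore require both sequence and pairing, with weak mCherry association supplying the pairing. Both controls remove the working sequence, so neither tests the second requirement.

It follows that pairing must be varied independently. Keeping linker and orientation fixed, fuse the helix to monomeric superfolder GFP (V206K) and to two dimerizing variants (alanine 206, or N149Y). Include the free tags and monomerically tagged full-length protein. Association rises with concentration, so compare intact fusions at matched levels. Calculate neck-positive cells over fluorescent cells, using about 100 from each of three cultures.

Recruitment of the monomeric fusion means no added dimerizer is needed. Recruitment of only the dimerizing fusions, with diffuse free tags, means sufficiency when dimerized, which leucine-zipper rescue can check. Recruitment with mCherry alone remains unexplained. The evidence for mCherry pairing is sparse and bacterial, so its role in yeast needs this test.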